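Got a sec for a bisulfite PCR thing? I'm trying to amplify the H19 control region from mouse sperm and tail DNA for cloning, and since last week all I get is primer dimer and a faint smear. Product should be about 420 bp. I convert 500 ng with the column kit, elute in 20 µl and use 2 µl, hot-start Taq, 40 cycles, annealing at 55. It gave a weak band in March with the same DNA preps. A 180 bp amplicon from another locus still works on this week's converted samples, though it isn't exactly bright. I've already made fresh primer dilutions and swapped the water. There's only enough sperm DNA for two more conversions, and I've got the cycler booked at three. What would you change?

I'd switch to nested or semi-nested PCR on the converted tail DNA you already have, and save the sperm DNA. Most likely you have too few intact 420 bp templates, since bisulfite fragments DNA, March was already marginal and even 180 bp is weak.

1. At three, run 2 and 4 µl of template in 25 µl reactions, annealing at 52, 55 and 58. After activation, use 40 cycles of 95 for 30 seconds, annealing for 60 seconds and 68 to 72 for 90 seconds. Keep primers at 0.2 µM to limit dimers, with 2 to 2.5 mM magnesium and a fresh tube of enzyme. Include water, the 180 bp control and any converted DNA left from March.
2. Put 1 µl into another 25 to 30 cycles with one or two internal primers, even if round one looks blank, and carry the water control through. If you need to order primers, freeze the products, as reusing the same pair mostly amplifies dimer.
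3. If only the March template works, or the short product stays weak, suspect the conversion kit. Test on tail with freshly dissolved reagent, check the ethanol in the wash, keep desulphonation to time and elute in 10 µl. Run some unconverted tail DNA on a gel too, to check it has survived storage.
4. If the short product becomes strong but H19 still fails, reorder the primers, since fresh dilutions won't rescue a bad stock. A polymerase made for bisulfite DNA, such as EpiTaq HS, is also worth trying. Ordinary proofreading enzymes stall at uracil.

The fallback is two overlapping amplicons of 200 to 250 bp, each retaining a strain SNP if you need to distinguish alleles.

Convert more sperm DNA only once tail works reliably, and freeze it in single-use aliquots. Clone from three independent PCRs per sample, because with so little template, many clones can descend from one molecule.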